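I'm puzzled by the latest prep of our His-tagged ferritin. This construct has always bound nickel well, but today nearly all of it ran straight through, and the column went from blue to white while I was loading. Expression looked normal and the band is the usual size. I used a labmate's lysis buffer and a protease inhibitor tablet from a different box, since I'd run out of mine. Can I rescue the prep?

Yes, very probably. Going white means the nickel was stripped, most likely by EDTA in the tablet or borrowed buffer, so check the label and recipe. DTT would usually turn it brown instead.

Your ferritin should be intact in the flow-through. Keep that and the washes cold, and dialyse against two or three changes of 100 volumes of EDTA-free binding buffer, one overnight. Desalting is quicker for small volumes. Either removes both EDTA and the stripped nickel.

Meanwhile, rinse the column with water, recharge with 0.1 M nickel sulfate, then rinse and equilibrate. Test a little sample on spare resin before reloading, and use EDTA-free tablets from here on.

If binding remains poor, ferritin's large cage makes size exclusion a good fallback.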